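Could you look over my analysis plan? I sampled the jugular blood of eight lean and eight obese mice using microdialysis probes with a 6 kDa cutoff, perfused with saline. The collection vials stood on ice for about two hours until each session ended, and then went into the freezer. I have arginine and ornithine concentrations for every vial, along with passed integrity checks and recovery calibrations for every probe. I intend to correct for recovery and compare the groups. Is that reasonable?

The 6 kDa membrane is the detail that matters, because it passes amino acids while keeping blood cells and arginase out of the vial.

Two hours on ice would be a concern for mouse whole blood. Preliminary evidence indicates that such a wait can remove most of the arginine and greatly raise ornithine, probably through arginase activity, which is why drawn blood should be spun immediately and its plasma quick-frozen. Your probes separated the amino acids from the enzyme before the wait began, so your plan is sound.

1. Divide each concentration by that probe's fractional recovery for the amino acid concerned.
2. Average replicate vials within each mouse, so that the animal is the unit of analysis.
3. Plot the individual values, and calculate any arginine-to-ornithine ratios from the corrected concentrations.
4. Compare lean and obese mice, for example with Welch's t-test, and give the differences with confidence intervals.

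Report the results as microdialysis estimates of free concentrations in blood. The time on ice calls for neither an adjustment nor a new collection.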